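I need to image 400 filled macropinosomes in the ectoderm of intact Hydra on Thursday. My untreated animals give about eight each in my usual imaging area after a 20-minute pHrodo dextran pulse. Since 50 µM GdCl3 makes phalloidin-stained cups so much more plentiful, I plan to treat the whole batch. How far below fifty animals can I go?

Stay at fifty, which is 400 divided by your control yield of eight. At this dose and pulse length, gadolinium markedly increases cups but gives no detectable increase in filled macropinosomes. Cups are intermediates, and they can accumulate by stalling or aborting without making more vesicles. Cutting animals by the cup gain would cut your harvest by about the same factor. The uptake evidence is limited, so a modest change remains possible. Reduce the number only if parallel dextran pulses in treated and control animals show a gain across at least three independent preparations.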